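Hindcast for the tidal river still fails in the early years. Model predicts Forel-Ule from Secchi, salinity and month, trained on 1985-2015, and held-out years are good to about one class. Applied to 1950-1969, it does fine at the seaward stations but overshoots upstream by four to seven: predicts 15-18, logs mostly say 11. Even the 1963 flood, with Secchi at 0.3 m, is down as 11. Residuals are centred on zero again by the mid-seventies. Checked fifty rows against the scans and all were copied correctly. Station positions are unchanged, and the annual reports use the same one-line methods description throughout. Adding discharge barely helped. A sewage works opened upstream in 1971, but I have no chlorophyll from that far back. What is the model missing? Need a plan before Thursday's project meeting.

My best bet is that the early observers used a scale that stopped at 11. Forel's original had eleven classes, from blue to yellowish green, and Ule's extension added the browner ones up to 21. With the short version, brown water would be logged as 11 at most, even in a flood, while seaward readings would be fine. A one-line methods description could easily survive a change of kit.

Before Thursday:

- Plot the raw classes and blanks by year, then repeat for turbid samples (Secchi roughly 2 m or less). A pile-up at 11 with almost nothing higher, where comparable modern samples often reach 12, would be strong evidence. Regular early readings above 11 would count against it, but isolated ones may come from another crew or kit.
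- Check the scans for remarks such as "brown" or "off scale" beside an 11.
- Find when classes of 12 or more start appearing consistently, and look for equipment purchases or staff changes then.

If the ceiling is there, treat early 11s as "11 or higher" and score the hindcast accordingly. Test colour trends only from when the full scale was in consistent use, and use Secchi depth for the longer record. Exclude the capped years whole, since dropping just their turbid rows biases them towards clear water. Present the upstream predictions as reconstructions, and warn the meeting that the raw series would show spurious browning.

If there is no ceiling, the sewage works may have changed how colour relates to Secchi depth, so compare stations above and below the outfall around 1971, if you have both. That would still leave the flood reading hard to explain.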